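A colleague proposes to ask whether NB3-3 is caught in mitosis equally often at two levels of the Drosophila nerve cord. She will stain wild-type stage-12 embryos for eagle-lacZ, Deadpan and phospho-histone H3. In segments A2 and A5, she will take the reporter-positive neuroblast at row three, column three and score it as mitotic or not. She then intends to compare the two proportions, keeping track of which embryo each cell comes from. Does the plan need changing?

The plan is sound. The thing to check in any positional match of NB3-3 is whether a thoracic segment is involved. Thoracic hemisegments at this stage contain a fifth Eagle-positive neuroblast, which expresses Msh and sits at row three, column three, with NB3-3 just lateral to it. A comparison of thorax with abdomen by that coordinate would pair different stem cells and would call for an Msh co-stain.

A2 and A5 are both typical abdominal segments, and these embryos are wild type. Each hemisegment therefore contains the classical four, NB2-4, NB3-3, NB6-4 and NB7-3, with NB3-3 in its usual place. The coordinate selects the same cell at both levels, and there is no reason to spend a channel on Msh.

She should confirm the stage, use Deadpan to avoid scoring progeny, and apply the same criterion for phospho-histone H3 in both segments. Recording the embryo of origin will let her compare A2 with A5 in matched material. I recommend that she proceed with the three stains and the grid position she has chosen.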